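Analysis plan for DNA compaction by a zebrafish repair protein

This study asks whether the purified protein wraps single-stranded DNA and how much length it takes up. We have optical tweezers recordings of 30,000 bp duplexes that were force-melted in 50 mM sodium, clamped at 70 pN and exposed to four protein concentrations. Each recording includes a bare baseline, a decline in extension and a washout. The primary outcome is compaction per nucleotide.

Calculate the shortening expected from load sharing, and measure a true single strand, before reporting compaction. Melted duplexes usually retain a slack complement, and protein that couples the strands shortens the tether by halving each strand's tension.

From the bare single-strand extension curve x(F), we will calculate x(70) − x(35), roughly 0.05 nm/nt. Shortening up to this size could reflect coupling alone. Because this protein may or may not bridge strands, we will repeat after digesting the complement, matching force and buffer and checking occupancy. Only those tethers, measured across several forces, will supply the primary outcome.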